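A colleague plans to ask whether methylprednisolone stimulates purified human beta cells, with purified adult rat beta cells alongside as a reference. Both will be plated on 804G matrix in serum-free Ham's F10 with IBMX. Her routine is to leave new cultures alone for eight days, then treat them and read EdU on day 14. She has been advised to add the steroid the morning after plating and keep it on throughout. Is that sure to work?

For the rat reference, yes. Treatment maintained from day 1 raises DNA synthesis and holds it up through day 15. Her usual routine would fail, because rat cells in these conditions lose the proliferative response to methylprednisolone by day 6 while staying viable. She would have two healthy-looking cultures and no working positive control.

For the human cells, early dosing is sensible but does not guarantee a response. The deadline is established in rat cells. Human beta cells held as clusters for weeks can still respond weakly once freshly plated, so their timing may be different. She should proceed as follows.

1. On the morning after plating, count live cells of both species and start 1 µM methylprednisolone or vehicle.
2. Exchange the medium, with fresh steroid or vehicle, at 72-hour intervals.
3. Maintain 10 µM EdU from day 11 until day 14.
4. Repeat the live count before fixation. The treated rat wells should reach roughly one and a half times their starting number, a figure she should not expect the human wells to match.

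If she wants to retain the eight-day wait for future human work, she should divide a single human preparation between a day 1 start and a day 8 start. Each group gets six days of 1 µM steroid, EdU during the last 72 hours, and vehicle wells of matching age. Similar responses would support the wait for this steroid alone. A smaller or missing late response would mean she must dose early, though it would not explain the loss. No response in either group would call for checking the cells, dose and EdU detection.

For the present run, she should take the advice. If the rat wells expand and the human wells treated from day 1 do not, she can report no expansion of that human preparation at 1 µM.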